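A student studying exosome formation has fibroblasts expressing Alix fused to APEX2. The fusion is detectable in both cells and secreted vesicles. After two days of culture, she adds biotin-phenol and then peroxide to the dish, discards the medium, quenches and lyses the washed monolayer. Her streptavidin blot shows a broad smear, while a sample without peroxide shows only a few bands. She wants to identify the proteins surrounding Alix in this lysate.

The right procedure follows from where the tags are made. APEX2 uses peroxide to turn biotin-phenol into short-lived radicals, which attach to proteins within roughly 20 nm. A sample therefore reports on the fusion's surroundings only if the reaction worked in the material collected.

For vesicles already released into medium, that condition can fail even while the cells beneath them label well, possibly because the vesicles are so dilute. Studying those vesicles calls for concentrating and pelleting them before the reaction.

Here, however, the medium was discarded and the sample is the monolayer. Its peroxide-dependent smear shows that labelling worked in the very material to be analysed. Labelling on the dish was therefore correct.

She should capture the lysate's biotinylated proteins on streptavidin beads, wash them and digest them for mass spectrometry. Processing the sample without peroxide identically accounts for naturally biotinylated proteins and nonspecific binding. Proteins enriched above that background are candidate neighbours of Alix in the cell, although proximity alone does not establish binding.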